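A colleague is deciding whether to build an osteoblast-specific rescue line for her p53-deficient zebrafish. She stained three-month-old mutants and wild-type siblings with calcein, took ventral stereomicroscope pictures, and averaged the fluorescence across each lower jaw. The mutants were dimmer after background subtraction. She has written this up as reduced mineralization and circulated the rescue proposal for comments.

Remeasure the jaws with the epidermis excluded before building the line. Loss of p53 reduces breeding tubercles, the keratinized spikes on the lower jaw, and their dead caps absorb calcein. Mutants with normal bone could therefore look dimmer, leaving an osteoblast construct nothing to rescue. The controls are unstable too, because shedding erases cap staining within a day and it takes 7–14 days to reappear. Background subtraction fixes neither problem.

She should image both genotypes and sexes by confocal, with fixed settings, a pinhole near one Airy unit, and a reflection channel to show the skin surface. In each stack, she should use side views to separate the shallow hollow cones from the dentary, mask the skin, and only then project. Within a region set by bone landmarks, she should calculate (mean bone − mean background) / mean fluorescent reference and subtract the corresponding prestaining value.

How much of her difference comes from tubercles is unknown. The rescue is worth pursuing if a deficit remains and micro-CT or histology confirms it.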